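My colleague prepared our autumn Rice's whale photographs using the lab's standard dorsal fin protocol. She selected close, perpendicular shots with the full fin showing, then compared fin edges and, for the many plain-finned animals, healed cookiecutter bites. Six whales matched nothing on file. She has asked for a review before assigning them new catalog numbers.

Hold the new numbers and reopen the rejected frames. The protocol protects fin outlines, but recessed bite scars can be plainer from an angle, so it may have removed the evidence linking these whales to known ones.

Restore every frame showing readable features, regardless of distance or orientation. Assign quality from focus and contrast, and confine angle and fin visibility to a second score for fins. Then repeat the matching. Support for angled views is only observational, so note which confirmed matches, if any, depend on them.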